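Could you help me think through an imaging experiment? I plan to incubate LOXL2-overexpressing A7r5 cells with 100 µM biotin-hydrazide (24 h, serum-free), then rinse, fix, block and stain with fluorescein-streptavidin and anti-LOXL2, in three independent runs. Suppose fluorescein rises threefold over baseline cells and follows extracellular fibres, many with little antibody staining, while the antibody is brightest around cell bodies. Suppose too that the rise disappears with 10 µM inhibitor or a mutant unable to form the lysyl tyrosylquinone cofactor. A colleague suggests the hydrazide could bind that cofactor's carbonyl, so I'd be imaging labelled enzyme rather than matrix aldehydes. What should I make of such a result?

The obvious reading is that active LOXL2 is generating aldehydes on extracellular fibres. Your colleague's alternative is chemically reasonable, since hydrazides can react with the quinone cofactor. The mutant and inhibitor cannot settle it alone, because either could abolish labelling of the enzyme as well as its products.

For labelled enzyme to explain the rise, though, fluorescein would have to follow LOXL2. It should then be brightest around cell bodies, where your antibody is, yet you see it along fibres with little antibody staining. You would need a large pool of enzyme on those fibres that streptavidin could reach but the antibody could not. The amounts also argue against it. Each enzyme can carry only one probe on its cofactor and is then inactive, whereas each working enzyme can leave many aldehydes behind over 24 hours.

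Cofactor labelling is therefore at most a minor contribution, and I would read the threefold rise as LOXL2-dependent aldehyde formation in the matrix.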